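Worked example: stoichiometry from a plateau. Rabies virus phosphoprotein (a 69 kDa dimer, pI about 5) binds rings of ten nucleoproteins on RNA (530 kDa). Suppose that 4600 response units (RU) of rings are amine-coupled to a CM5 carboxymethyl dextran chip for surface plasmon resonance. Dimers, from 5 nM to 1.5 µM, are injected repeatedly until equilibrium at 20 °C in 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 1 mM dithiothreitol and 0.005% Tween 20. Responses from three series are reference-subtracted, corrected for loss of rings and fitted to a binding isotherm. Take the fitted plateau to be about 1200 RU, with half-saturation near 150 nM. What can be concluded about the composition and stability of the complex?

Surface plasmon resonance responds approximately in proportion to the mass near the surface. One dimer bound to every ring would therefore give 4600 × 69/530, or about 600 RU.

This calculation requires that the signal comes from binding to rings. Could phosphoprotein also stick electrostatically to the dextran? With a pI near 5, it is negatively charged at pH 7.5, as is the carboxymethyl surface, and 150 mM NaCl screens attraction through local positive patches. Reference subtraction further removes background common to both channels. Sticking is therefore not a credible source of the 600 RU needed to shift the count by one dimer.

The stoichiometry is 1200/600, or about two dimers per ring. The saturated complex thus averages four phosphoprotein chains per ten nucleoproteins, with a mass near 670 kDa.

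Treating the two sites as equivalent and independent, half-saturation gives a dissociation constant of about 150 nM. The complex is moderately tight, with a standard binding free energy, RT ln(Kd/1 M), of about −38 kJ per mole of dimer at 20 °C.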